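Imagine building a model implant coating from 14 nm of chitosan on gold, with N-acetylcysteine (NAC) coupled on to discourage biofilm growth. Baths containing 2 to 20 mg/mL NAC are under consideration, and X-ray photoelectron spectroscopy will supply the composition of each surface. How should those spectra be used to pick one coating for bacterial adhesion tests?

Begin with the sources of the signal:

Total sulfur ≈ free thiol (164–165 eV) + gold-bound sulfur (162 eV) + MES residue (near 168 eV).

Only the first term measures useful loading, so the total can rise without the coating improving.

Next, photoelectrons escape from only the top several nanometers, so an intact film shows just a trace of gold. At 12–20 mg/mL NAC, the film thins, gold rises sharply and sulfur increases severalfold, with about half in the second term. Together these make partial chitosan loss the likely reading. It follows that a 162 eV peak or clearly raised gold should disqualify a coating.

However, 8 mg/mL thins the film without that peak or a sulfur jump. We therefore need an independent condition from ellipsometry:

Treated thickness ≥ buffer-only thickness.

EDC and sulfo-NHS themselves add about 3 nm, so include a reagent-only film to help expose hidden loss. Compare the first term only among coatings that pass.

For the adhesion tests, start with 4 mg/mL NAC, coupled for 1 h at 37 °C with 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES at pH 6.5.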